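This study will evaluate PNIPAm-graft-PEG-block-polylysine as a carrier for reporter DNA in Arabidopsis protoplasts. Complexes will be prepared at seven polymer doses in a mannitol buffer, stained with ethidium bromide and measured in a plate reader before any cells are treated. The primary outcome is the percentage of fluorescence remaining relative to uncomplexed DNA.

Every dose will have its own DNA-free polymer-plus-dye blank (P), treated identically and read beside the sample (S). Relative dye accessibility will be estimated as 100 × (S − P)/(D − B), where D is stained free DNA and B is dye alone.

Subtracting B from samples could overstate exclusion, because this carrier can itself suppress ethidium emission by roughly a quarter. A sample matching B may thus retain considerable accessible DNA. Since that magnitude is poorly established, we will determine it in our buffer as 1 − P/B. No final percentage will be reported without its blank.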